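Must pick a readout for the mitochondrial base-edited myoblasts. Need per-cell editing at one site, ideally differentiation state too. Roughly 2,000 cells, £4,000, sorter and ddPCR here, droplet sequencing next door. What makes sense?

I'd index sort into plates and sequence a barcoded amplicon, which should fit £4,000 at small volumes.

1. Stain for viability and CD56 (human) or integrin alpha-7 (mouse). These report myogenic identity, but differentiation only roughly.
2. Sort into 384-well plates containing 2 µl proteinase K lysis buffer, including blanks and unedited cells. Pilot one plate first.
3. Digest, heat-inactivate, amplify about 200 bp with primers that avoid nuclear mitochondrial copies, and sequence around 2,000 reads per cell.
4. Check a few dozen split lysates by ddPCR, which is too costly for every cell.

If differentiation state is essential, split fewer lysates for MYOG RT-qPCR, using RNA-compatible lysis. Droplet mtscATAC gives both readouts, but needs roughly 100,000 starting cells and most of your budget. Harvest before fusion, since myotubes suit neither sorting nor droplets.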